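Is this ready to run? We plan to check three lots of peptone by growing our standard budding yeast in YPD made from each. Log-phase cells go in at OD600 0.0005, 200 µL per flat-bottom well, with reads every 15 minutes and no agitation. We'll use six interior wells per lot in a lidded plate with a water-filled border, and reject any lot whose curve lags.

Evaporation is the usual objection, but your lid and water border already keep that small.

What would stop me is that you are measuring a thinly seeded surface through a small window. Cells that drop far apart and divide on the spot leave a patchwork, so the signal depends on what happens to lie in view. Your roughly one thousand founders per well sound like enough for tight agreement, yet they will form separate microcolonies, and the curves will differ within each lot. Light slipping through the gaps should also make growth look late. You could reject good peptone, or miss a poor lot in the scatter.

So change the inoculum first, because reproducible static curves need a continuous lawn. Start near OD600 0.01, as measured in a cuvette, and keep the 200 µL. That figure comes from one laboratory, so try 0.003, 0.01 and 0.03 in your current medium, four wells apiece. Test the lots at the lowest density that gives superimposed curves and a smooth floor after a day.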